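Can identical treatment make a comparison unfair?

A drug dispersed in an acid-resistant polymer can outperform its crystalline form in standard simulated intestinal fluid. Make the fluid slightly more acidic and the advantage can vanish, probably because the polymer barely dissolves and the trapped drug crystallizes.

Likewise, a maize line can resist fungal aflatoxin contamination at the customary screening temperature, yet fare as badly as a susceptible line a few degrees higher. Heat probably weakens the kernel's defences. Each winner owes its lead to a congenial test.

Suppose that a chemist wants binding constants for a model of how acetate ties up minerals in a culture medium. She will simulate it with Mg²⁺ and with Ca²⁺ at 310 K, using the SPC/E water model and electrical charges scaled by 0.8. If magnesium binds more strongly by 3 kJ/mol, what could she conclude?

Her scaling factor, like the pH or temperature, is kinder to one contestant. It represents magnesium acceptably but underbinds calcium, probably because bound calcium keeps more charge. Such a gap is therefore likely to be artificial, and her model would leave too much calcium free.

She should calibrate the ions separately against measured acetate binding. About 0.80 for the magnesium system and 0.85 for the calcium system matches experiment, with each factor applied to acetate too and the whole kept neutral. Any remaining gap of a kilojoule or so per mole should be reported as unresolved.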